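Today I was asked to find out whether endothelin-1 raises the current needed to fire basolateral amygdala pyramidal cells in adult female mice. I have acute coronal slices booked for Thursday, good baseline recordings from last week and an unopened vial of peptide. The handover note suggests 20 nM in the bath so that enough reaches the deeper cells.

These slices still have vessels, and 20 nM would constrict them. At 1 nM or above, I could lose recording stability and every spike, then mistake that for receptor-mediated inhibition. I'll pilot 50, 100 and 200 pM in separate slices, watching a large vessel nearby, since the boundary is only loosely established. I'll keep the highest dose with no narrowing and series resistance within 15% of baseline over 30 minutes. That should be around 200 pM, where cells fire less but still spike, leaving me a threshold I can measure.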